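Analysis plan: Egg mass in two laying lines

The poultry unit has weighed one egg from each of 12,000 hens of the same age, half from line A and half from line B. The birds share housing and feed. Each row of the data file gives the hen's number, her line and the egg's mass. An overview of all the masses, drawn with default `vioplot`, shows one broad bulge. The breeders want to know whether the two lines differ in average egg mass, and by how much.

Rationale. A single violin bulge is unsafe evidence when unlabelled groups must be discovered from the shape of a distribution. Default smoothing can hide two peaks around 2.5 within-group standard deviations apart even in very large samples, and a dip test and other density plots are then needed. In this study, the line is recorded for every egg. The difference will be calculated from labelled measurements, and plot smoothing has no part in that calculation. We will therefore use an ordinary two-group comparison.

Step 1. We will check for duplicate hen numbers, missing labels and impossible masses, and document all exclusions. Each hen contributes one observation.

Step 2. We will tabulate the number of eggs, mean, standard deviation, median and quartiles for each line. Side-by-side box plots will display the spread and flag values to verify against the weighing records.

Step 3. We will estimate the difference as the mean for A minus the mean for B. Its standard error is √(sA²/nA + sB²/nB), where s is a line's standard deviation and n is its number of eggs.

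Step 4. We will obtain Welch's test and its 95% confidence interval with `t.test(mass ~ line, data = eggs)`. At this sample size, the interval is very nearly the difference plus or minus 1.96 standard errors, and moderate departures from normality matter little.

Step 5. We will report the difference and interval in grams, together with both means. Because so many hens can make a trivial difference statistically significant, interpretation will rest on whether its size matters to the breeders.

Scope. The conclusion will apply to these lines at this age and under this management. The pooled violin will serve only as an overview. We will make no claim about the number of modes, and no test of modality is planned.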